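# Choosing HCD energy when charge exceeds basic residues

When building sensitive targeted assays for peptides such as HLA ligands, watch for "overcharged" precursors, whose charge exceeds their count of Arg, Lys and His. For synthetic peptides infused on an Orbitrap Exploris 480, these precursors have lower optimal normalized collision energies (NCE) as a group. The optimum can lie in the mid-teens, about half the default of 30 and ten units below the same peptide's next lower charge state. Keeping the default often costs signal, and a sweep starting at 20 can miss the peak.

## Why it happens

One possible explanation is that a proton with no basic side chain to hold it promotes backbone cleavage at low energy. Overcharged precursors can also differ in absolute charge, m/z, length and sequence, so higher charge itself is another possibility.

The optimum can be this low even when you score on the fifth most intense fragment, because several specific fragments can already be well formed there. Needing several transitions is therefore no reason to rule out the mid-teens.

## What to do

1. Count Arg, Lys and His, and tune overcharged precursors first. In LC-MS, they are often a peptide's most intense form.
2. Infuse the synthetic peptide. For each charge state from 1+ to 4+, sweep NCE from 4 to 42 in steps of 2, with five scans per setting in random order.
3. Among fragments at least three residues long, find the energy that maximizes the mean intensity of the fifth-ranked one.
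4. Compare that signal with the signal at NCE 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, marks a clear gain. Expect this on infusion for roughly three quarters of overcharged precursors.

## How far it reaches

Tuning each peptide's energy also improves detection in targeted LC-MS assays. The count predicts the usual direction of the shift, but don't assume that a mid-teens optimum or a ten-unit drop is typical. Check first on other instruments and in other fragmentation modes.

## When the default is enough

About two thirds of precursors that are not overcharged show no clear gain over 30. The other third do gain, so these precursors are still worth sweeping. Targets that need only detection and already give ample signal can stay at 30. Wide-window DIA has to use general-purpose energies, because its precursors are fragmented together.

## The decision

When sensitivity matters, sweep every target from 4 to 42, starting with overcharged precursors, and use each measured optimum.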